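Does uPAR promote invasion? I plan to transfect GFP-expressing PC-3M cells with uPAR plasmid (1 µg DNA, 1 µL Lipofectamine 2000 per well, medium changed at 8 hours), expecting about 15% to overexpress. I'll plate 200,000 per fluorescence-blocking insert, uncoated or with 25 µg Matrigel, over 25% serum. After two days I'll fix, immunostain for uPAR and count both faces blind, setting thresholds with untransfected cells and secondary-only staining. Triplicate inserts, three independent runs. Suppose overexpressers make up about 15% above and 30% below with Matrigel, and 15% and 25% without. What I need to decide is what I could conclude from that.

The useful quantity is the odds of being an overexpresser below the membrane relative to above. With Matrigel this is (30/70)/(15/85), or about 2.4. Without it, the figure is (25/75)/(15/85), or about 1.9. The matrix therefore adds a factor of only about 1.3 to an advantage already present on bare membrane.

One concern is that lipofection or plasmid expression itself changes movement. To explain the result, it would have to roughly double crossing. Yet both populations experienced the same modest lipid dose, and many cells scored negative will also have taken up complexes. The usual burden of transfection slows cells, which would hide some of a uPAR benefit. A nonspecific doubling is unlikely, although a plasmid expressing an irrelevant stainable protein would check it directly.

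Another concern is that two days allows crossing to saturate, compressing the difference on uncoated inserts. Assuming a 24-well format, 200,000 cells on roughly 0.3 square centimetres form a crowded layer, and the serum gradient will weaken over that time. However, both populations share those conditions, and the upper face shows little depletion. If half the cells had crossed at 25% positive, a starting 15% would leave only 5% above. If a tenth had crossed, about 14% would remain, which fits the observation. Provided the starting share really is near 15%, the mobile cells have not run out.

The supported conclusion is that uPAR-overexpressing cells cross about twice as readily as their neighbours, including through Matrigel, most likely because of uPAR. Most of that advantage is explained by increased migration, since it appears without a matrix barrier. The step from 25% to 30% suggests a small additional invasion benefit, which should be claimed only if the coated-to-uncoated odds ratio consistently exceeds one across the three runs. It would not by itself demonstrate increased matrix proteolysis.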